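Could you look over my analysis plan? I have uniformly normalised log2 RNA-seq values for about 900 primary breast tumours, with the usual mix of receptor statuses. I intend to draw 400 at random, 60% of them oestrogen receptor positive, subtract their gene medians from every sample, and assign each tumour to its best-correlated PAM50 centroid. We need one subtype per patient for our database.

Add a second pass. Many tumours sit almost midway between two centroids, so another draw, even of 400, would change roughly one call in twenty.

Treat your planned calls as provisional. Using all 900 tumours, calculate each gene's mean log2 expression within each provisional subtype. Average those means with equal weights, leaving out Normal-like if it is scarce. Subtract this reference from the original log2 values and reassign by highest Spearman correlation.

Repeat both passes from ten different draws and compare the calls pairwise. Expect disagreement nearer one in a hundred.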